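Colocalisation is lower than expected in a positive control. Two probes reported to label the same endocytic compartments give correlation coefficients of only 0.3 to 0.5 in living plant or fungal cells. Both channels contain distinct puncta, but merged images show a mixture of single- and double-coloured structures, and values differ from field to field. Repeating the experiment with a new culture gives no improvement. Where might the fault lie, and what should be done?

The likeliest fault is in the expectation. Probes that share an endocytic route can enter, sort and leave at different rates, so partial overlap is normal. Pearson's coefficient also measures whether intensities vary together, so it can be 0.3 to 0.5 even when many puncta contain both probes. Repeating the result in a new culture argues against a bad preparation.

The quickest test is a true technical control, such as one cargo in two colours or FM1-43 mixed with FM4-64, with singly labelled samples to check bleed-through. If that scores highly under the same imaging and analysis, your original pair probably does differ. Follow it at about 5, 15, 30 and 60 minutes after a joint pulse to find when overlap peaks.

If both probes are added from outside, the wall may delay one more than the other, so a short warm pulse can give single-coloured endosomes that mimic sorting. To check in your cells, load both together on ice for about 45 minutes, which pauses endocytosis while they cross the wall, then wash cold, rewarm and confirm that uptake resumes. Better overlap at the same chase time points to a staining effect.

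If the technical control also scores poorly, suspect movement first. Endosomes can travel several micrometres per second, so switching channels between frames produces neighbouring red and green spots displaced along the direction of travel. Use simultaneous or line-sequential acquisition. A consistent offset, including in stationary spots, suggests channel misregistration instead. Measure and correct it in all three dimensions with multicolour beads, match the optical section thicknesses, and use a water objective close to the coverslip.

Next, consider the analysis, which could explain the variation between fields. Wall, plasma membrane, vacuole and empty background all influence a whole-field coefficient, and noise lowers it. Reanalyse your existing images within a cytoplasmic mask, using unsaturated single planes, and check unstained cells for autofluorescent puncta.

For distinct spots, I'd switch to counting objects anyway. Detect them independently in each channel, for example with ComDet in Fiji, and call them matched when their centres lie within about 0.3 µm. Report the matched fraction in both directions for ten or more cells in each of three experiments, and estimate chance overlap by shifting one channel within the mask. Reproducible overlap well above chance makes a usable positive control, even with plenty of single-coloured puncta.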